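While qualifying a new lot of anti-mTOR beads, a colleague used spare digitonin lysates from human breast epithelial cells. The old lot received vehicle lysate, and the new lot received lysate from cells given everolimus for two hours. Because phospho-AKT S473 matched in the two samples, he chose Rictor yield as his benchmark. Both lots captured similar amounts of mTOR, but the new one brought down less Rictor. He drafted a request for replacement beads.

The request should wait, because the treatment could explain the difference. A short everolimus exposure can lower the Rictor recovered with mTOR even when AKT phosphorylation is preserved. Matching phosphorylation shows a similar balance of kinase and phosphatase activity, which does not guarantee that complexes survive extraction equally well.

He should first split a single vehicle lysate between the two lots and compare Rictor divided by precipitated mTOR. That comparison tests the beads directly.

To check the drug's contribution, he should run vehicle and everolimus lysates on one lot, using about four matched biological replicates and denaturing blots. For both Rictor and Raptor, he should divide the partner-to-mTOR ratio with drug by that with vehicle, and read phospho-S6 and phospho-AKT from the same lysates. The effect is best described in mouse fibroblasts, so it needs checking in these cells.

If the deficit follows treatment regardless of lot, he can keep the beads and record reduced recoverable association. That finding would leave open whether the complexes separated before or during lysis.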